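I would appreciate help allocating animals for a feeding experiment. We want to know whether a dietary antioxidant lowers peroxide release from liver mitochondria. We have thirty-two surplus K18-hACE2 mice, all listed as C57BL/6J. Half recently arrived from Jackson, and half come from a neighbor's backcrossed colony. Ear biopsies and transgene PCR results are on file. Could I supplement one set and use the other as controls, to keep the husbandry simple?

That allocation confounds diet with source, and possibly with a mitochondrial redox defect. C57BL/6J mice lack functional Nnt, but K18-hACE2 descends partly from SJL/J, which has it. Your purchased mice could all carry an intact copy, while your neighbor's could be a mixture.

Start by running a PCR that distinguishes both Nnt alleles on all thirty-two biopsies. The transgene assay says nothing about this locus. Exempt a mouse only if both parents are verified homozygotes.

Next, record each animal as homozygous intact, heterozygous or homozygous deleted, and tabulate that against source. Expect full-length NNT in the first two classes only.

Then randomize the diets so that each genotype and source is represented in both arms. In the analysis, include genotype as a covariate if it varies independently. If it tracks source exactly, state that those two effects cannot be separated.

Finally, interpret any genotype difference cautiously. Evidence for an Nnt effect in healthy mice of this line is thin, and other inherited variants may contribute. Your unsupplemented animals will let you look for a baseline difference.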